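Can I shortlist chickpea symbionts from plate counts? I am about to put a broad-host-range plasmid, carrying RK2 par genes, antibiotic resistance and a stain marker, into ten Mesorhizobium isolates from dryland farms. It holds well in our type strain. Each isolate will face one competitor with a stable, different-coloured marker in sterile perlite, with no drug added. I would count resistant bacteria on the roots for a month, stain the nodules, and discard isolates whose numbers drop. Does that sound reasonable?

Only after you know that each isolate keeps the plasmid. In bean Rhizobium, the par-stabilised pGM01 is stable in a reference strain, yet certain wild strains lose it from up to about half their cells in 20 unselected generations. Those cells never appear on antibiotic plates. Whether your vector does this in Mesorhizobium is something to measure.

Passage each isolate alone without drug for about 20 generations, plate on plain medium, and patch about 100 colonies onto antibiotic. If an isolate declines on plants, also patch colonies recovered without drug from roots given only that isolate. When essentially all the patches grow, believe the decline, since stable strains can be bad colonisers too. When they do not, your counts are a floor, and I would start with a chromosomal tag validated against its parent, or with fingerprinting colonies from plain plates.

Watch for unstained nodules, which in your two-strain system belong to the test isolate. Good occupancy with low counts may reflect loss on the roots. Keep any unstable isolate on your shortlist until you have recounted it.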